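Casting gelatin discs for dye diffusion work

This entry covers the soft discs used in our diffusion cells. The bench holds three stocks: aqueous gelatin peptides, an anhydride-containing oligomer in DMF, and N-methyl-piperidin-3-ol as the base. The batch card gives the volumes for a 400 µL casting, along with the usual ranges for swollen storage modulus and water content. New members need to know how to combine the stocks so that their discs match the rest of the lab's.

Combine all three stocks in one tube and vortex briefly. Order of addition matters when the base is concentrated K₂HPO₄, which forms a precipitate with the peptide. Those two must then be mixed for at least 30 s, until clear, before the oligomer can start fixing an uneven mixture in place. Our base is N-methyl-piperidin-3-ol, which does not cause that precipitate, so no clearing stage is needed.

1. Set out the moulds first, because cross-linking begins as soon as the stocks meet.
2. Pipette the peptide, base and oligomer into the tube at the volumes on the card. Give the full dose of base, since it keeps the peptide amines unprotonated and able to react.
3. Start the timer as the oligomer goes in, so that every batch is timed from the same event.
4. Vortex for about 5 s to distribute the reactants.
5. Fill the moulds promptly, while the liquid still flows.
6. Cure and wash the discs, then check swollen storage modulus and water content against the card, because appearance alone does not show that batches match.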